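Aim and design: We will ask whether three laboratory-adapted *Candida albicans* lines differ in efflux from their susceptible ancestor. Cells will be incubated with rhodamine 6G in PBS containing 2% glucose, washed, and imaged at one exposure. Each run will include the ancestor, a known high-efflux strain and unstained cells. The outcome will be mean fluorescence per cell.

The reporter is rhodamine 6G itself, for which glucose buffer is the appropriate medium. Loading in PBS fails with a coumarin-tagged azole at 1 µM, which leaves susceptible *C. albicans* dark unless it is supplied in a medium such as YPAD. Rhodamine separates susceptible from high-efflux cells in PBS with glucose and labels neither in YPAD.

We will confirm that the ancestor is labeled, subtract unstained background, and express each line relative to the ancestor within its run. Lower signal will be read as consistent with greater efflux. Loading will remain in PBS with 2% glucose.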